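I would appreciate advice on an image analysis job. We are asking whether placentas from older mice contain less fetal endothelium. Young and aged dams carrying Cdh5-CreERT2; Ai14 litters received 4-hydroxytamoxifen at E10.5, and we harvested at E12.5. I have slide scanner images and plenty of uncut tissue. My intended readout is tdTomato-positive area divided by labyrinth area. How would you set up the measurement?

Change your numerator to Endomucin-positive or CD34-positive vessel wall area. Your induction also turns sinusoidal giant cells and the SynT-I syncytial layer red around maternal blood, so tdTomato inflates endothelial area by an unknown amount. A trophoblast change could then pass for vessel loss.

On adjacent sections, costain MCT1 and MCT4 and use confocal imaging. Expect reporter in MCT1-positive SynT-I and none in MCT4-positive SynT-II, which is why checking only MCT4 misleads. This pattern has had little testing, so establish it at both maternal ages before comparing them.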